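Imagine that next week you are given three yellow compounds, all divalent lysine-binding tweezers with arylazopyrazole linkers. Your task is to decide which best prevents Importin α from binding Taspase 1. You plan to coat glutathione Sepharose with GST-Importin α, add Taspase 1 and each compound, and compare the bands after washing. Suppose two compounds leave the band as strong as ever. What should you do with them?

Keep both, and test all three by fluorescence anisotropy. Most of these tweezers stick to the resin itself, so a strong band may conceal an inhibitor. Believe a pull-down only when washed, bait-free beads given prey and compound show no yellow and the same prey retention as with solvent. In solution, mix labelled Taspase 1 loop with tweezer first, then titrate Importin α. Divide the apparent KD by its uninhibited value. That little loop may be easier to block, so take your largest reproducible shift and confirm it on full-length Taspase 1 without resin.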